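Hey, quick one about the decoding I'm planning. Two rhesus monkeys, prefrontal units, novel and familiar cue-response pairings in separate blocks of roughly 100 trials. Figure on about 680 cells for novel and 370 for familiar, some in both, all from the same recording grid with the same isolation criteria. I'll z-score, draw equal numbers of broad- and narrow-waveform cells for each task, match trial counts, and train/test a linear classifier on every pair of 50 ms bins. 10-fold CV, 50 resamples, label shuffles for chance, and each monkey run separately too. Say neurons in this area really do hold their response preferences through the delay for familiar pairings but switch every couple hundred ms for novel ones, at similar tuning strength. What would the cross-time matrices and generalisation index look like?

I think of cross-time decoding as a method built for well-learned tasks, where trials with the same label are interchangeable and cells from different sessions can be pooled. Familiar pairings fit that well. Novel ones are being learned within the block, so my first question is whether early trials dilute the code. They could, but that would mainly lower accuracy both on and off the diagonal. To erase the contrast, it would have to push novel decoding close to chance, which is unlikely with similar tuning strength and hundreds of cells.

The comparison also relies on equivalent populations. Having 680 cells against 370 could favour the novel decoder, but drawing equal numbers of each waveform class for both tasks and matching trials removes that advantage. The shared grid and isolation criteria leave little reason to expect a sampling difference big enough to turn a stable code into a changing one.

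Then I wonder whether 50 ms bins can resolve the switching. Counts will be sparse, but the classifier pools across cells, and a preference lasting about 200 ms spans four bins. Smoothing over hundreds of milliseconds would blur that, but you aren't proposing any.

So I would expect familiar pairings to give a broad square of above-chance accuracy across the delay, with off-diagonal values close to those on the diagonal. Novel pairings should give a similarly strong diagonal, but only a narrow band around it, fading towards chance at lags of roughly 200 ms. If cells switch together, that band will look like small blocks, and systematic preference reversals could produce below-chance patches. A generalisation index comparing off-diagonal with diagonal accuracy, both relative to chance, should be near one for familiar pairings and clearly lower for novel ones, in each monkey. Your design should recover the difference you describe.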